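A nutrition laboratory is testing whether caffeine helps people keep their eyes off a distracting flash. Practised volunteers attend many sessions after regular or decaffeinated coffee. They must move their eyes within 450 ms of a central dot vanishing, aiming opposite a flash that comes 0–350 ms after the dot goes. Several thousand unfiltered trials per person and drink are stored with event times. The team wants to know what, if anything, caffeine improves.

The go signal precedes the flash, so each saccade has its own viewing time, t = saccade onset − flash onset.

At very small t, the flash cannot guide the choice, so accuracy A(t) is 0.5. Near 100 ms, it attracts gaze before the rule takes effect, driving A below 0.5. Later the rule prevails, and A approaches 1 − L, where L is the lapse rate.

If p(t) is the fraction of trials in each time bin, overall accuracy equals Σ p(t)A(t). Caffeine could therefore change the total just by shifting p, leaving control untouched.

It follows that we should estimate A itself. Keep the fastest responses and compute correct / (correct + errors) in sliding 30 ms bins for each person and drink. Compare the rising 75% crossing first, then capture, the mean of max(0, 0.5 − A) over a fixed early window. Obtain L only from each drink's plateau, because error timing depends on the task: unhurried people often make reflex-like errors at 160–250 ms.

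Support for this shape is uneven across laboratories, so check that your curves show it.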